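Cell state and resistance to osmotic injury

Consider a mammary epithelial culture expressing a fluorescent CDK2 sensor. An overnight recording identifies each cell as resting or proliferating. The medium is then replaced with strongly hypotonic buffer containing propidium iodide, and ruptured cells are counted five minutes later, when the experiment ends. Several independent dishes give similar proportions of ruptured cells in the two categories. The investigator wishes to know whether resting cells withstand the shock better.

A hasty verdict would wrongly reject this comparison on the grounds that proliferating cells might have escaped injury by becoming quiescent. That concern belongs to experiments in which death unfolds over hours or days. There, stressed cells have time to leave the cycle, and their improved survival is credited to the proliferating group. Such experiments require continued CDK2 tracking and a separate class for cells that switch.

Here the outcome is recorded after five minutes. Settling into quiescence takes hours, so each cell meets the entire challenge in the state assigned to it beforehand. The ordinary analysis is therefore correct.

For each dish, divide the number of dye-negative cells in each category by that category's starting count. Subtract the proliferating fraction from the resting fraction, and report the mean difference across dishes with its confidence interval. A narrow interval around zero indicates that quiescence offers little or no protection against immediate rupture. The conclusion applies to this brief shock, and delayed death would need its own experiment.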